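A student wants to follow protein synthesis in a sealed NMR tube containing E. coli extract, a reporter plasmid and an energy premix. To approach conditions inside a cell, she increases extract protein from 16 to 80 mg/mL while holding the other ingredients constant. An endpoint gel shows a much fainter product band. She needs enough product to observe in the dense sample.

**1. What should she suspect first?**
She should suspect the unchanged nucleoside triphosphate (NTP) level. The tube is a batch reaction, in which denser extract needs more NTPs.

**2. What should she do?**
She should test one, two and three times her normal NTPs at both extract concentrations, then adjust magnesium around the best level. Doubling or tripling can restore much of the output, whereas magnesium alone is unlikely to.

**3. Could she optimize at 16 mg/mL to save extract?**
No. Extra NTPs can inhibit that reaction, so she would reject the very levels her dense sample needs.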